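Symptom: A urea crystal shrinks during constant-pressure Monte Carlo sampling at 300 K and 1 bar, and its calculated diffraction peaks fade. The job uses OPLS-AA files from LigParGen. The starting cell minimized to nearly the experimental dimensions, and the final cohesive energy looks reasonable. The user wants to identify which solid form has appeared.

Reporting a new OPLS-AA polymorph would probably misname both the solid and the force field. LigParGen calculates its own charges, and its much stronger ones for urea appear to drive collapse into a dense amorphous solid. Minimized dimensions and cohesive energy can both miss this.

Compare the hydrogen-bonding atoms' charges with tabulated OPLS-AA, then repeat the job with tabulated parameters. Inspect configurations from both. Another polymorph has repeating packing and sharp peaks of its own, while an amorphous solid has neither. If only the control stays ordered, replace the generated model.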